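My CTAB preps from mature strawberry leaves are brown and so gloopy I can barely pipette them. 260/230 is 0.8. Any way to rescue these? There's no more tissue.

Yes, they can probably be rescued. The gloop is most likely polysaccharide, and the brown is oxidised polyphenol, which is harder to remove once it has bound to DNA. Try the cleanup on a quarter of one prep first, and keep every fraction until you know where the DNA is.

I'd re-extract it. Dilute with TE until it pipettes, then add an equal volume of 2% CTAB buffer containing 2% PVP-40 and 1% fresh mercaptoethanol, and bring the final NaCl to 1.4 M. Heat at 60°C for 20 minutes, then extract twice with 24:1 chloroform:isoamyl alcohol in the hood, leaving the interface behind.

Bring the aqueous phase to about 2 M NaCl and add two volumes of ethanol, since high salt keeps much of the polysaccharide dissolved. Leave it for 15 minutes at room temperature, as long chilling brings down more gloop, and spin at 12,000 g for 15 minutes. If you see DNA threads, hook them out instead for a cleaner prep. Wash twice with 70% ethanol, dry briefly and dissolve in 50 µl of low-EDTA TE.

If it's still viscous, repeat the salt precipitation. If it's still brown, use a column designed for polyphenols, such as Zymo's OneStep PCR Inhibitor Removal. With very little DNA, I'd use that column on the diluted prep and follow with SPRI beads, to avoid losses from repeated extraction.

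Check recovery by Qubit and gel, because these contaminants distort NanoDrop concentrations. A 260/230 above 1.8 is good, but the real test is your intended assay, and DNA that stays brown is a poor bet for long reads.

If you only need PCR, try 1:10 and 1:100 dilutions with 0.4 µg/µl BSA in the reaction before any of this. That may be all it takes.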